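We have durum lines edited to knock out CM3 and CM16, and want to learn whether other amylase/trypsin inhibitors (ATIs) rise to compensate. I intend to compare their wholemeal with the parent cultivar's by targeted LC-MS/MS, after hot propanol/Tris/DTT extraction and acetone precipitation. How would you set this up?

Going straight ahead could misjudge compensation. In some edited durum lines, your workflow gives lower ATI totals than mild ammonium bicarbonate, while unmodified durum, in one cultivar at any rate, shows no clear gap. An extraction effect could therefore pass for a genotype effect, even with identical handling.

Follow the inhibitors individually. In affected flours, 0.19, 0.53 and WASI come out markedly lower with propanol, and WCI alone comes out much higher.

Make bicarbonate your default. Use two 0.5 mL portions of 50 mM buffer, pH 7.8, on 50 mg of wholemeal, allowing 30 minutes each at 22°C. Clear by centrifugation (3,550 × g, 25 minutes), then combine and vacuum-dry the supernatants.

The pattern isn't consistent across laboratories, so run the parent and one edited line through both preparations in triplicate, with labelled peptide standards. Calculate amounts per gram of flour, dividing by 0.75 if you precipitate 1.5 mL out of 2 mL.

If bicarbonate reads higher for your candidate inhibitors in either genotype, use it to measure them in every line.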